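The rim of a retina holds far fewer cells per square millimetre than its centre, and dissection removes a variable amount of it. Trimmed retinas consequently give high densities and low totals. The remedy is to compare a region preserved in every specimen.

A stained bacterial film can keep some of its dye when soaked in ethanol. If treated films keep more than controls, the liquid's colour understates their staining. In each case, an unequal loss during preparation distorts a comparison between groups.

Exercise.

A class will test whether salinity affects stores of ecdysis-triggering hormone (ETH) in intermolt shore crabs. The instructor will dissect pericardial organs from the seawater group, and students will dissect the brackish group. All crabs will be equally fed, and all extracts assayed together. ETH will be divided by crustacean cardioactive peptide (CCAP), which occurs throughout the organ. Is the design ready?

Solution. The two groups pass through different hands, and so may lose different amounts of tissue, just as the films withhold different amounts of dye. Position matters too, as in the retina, although here the vulnerable part is the richest. If students miss it more often, brackish water will seem to drain ETH stores.

ETH is concentrated on the easily lost anterior and posterior bars. Even at intermolt, a complete organ yields roughly 20 pmol and an incomplete one can yield about 1 pmol. Dividing by CCAP cannot repair this apparent 95% depletion, because the two peptides are distributed differently.

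A shared central region would omit most ETH, so require whole organs. Give each dissector coded crabs from both groups, score the bars before extraction, exclude incomplete organs, and report exclusions by group.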